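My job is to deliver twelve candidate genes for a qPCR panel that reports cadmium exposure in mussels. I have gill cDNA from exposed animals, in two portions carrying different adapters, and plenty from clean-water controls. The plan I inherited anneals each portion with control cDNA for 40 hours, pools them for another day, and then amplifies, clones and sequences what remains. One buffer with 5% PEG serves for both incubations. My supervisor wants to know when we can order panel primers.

The panel depends on a library, and this schedule may not produce one. Forty hours leaves so few single strands that simple pooling makes hardly any of the two-adapter hybrids that PCR needs. The long incubation only earns its better enrichment if I push the second one harder.

I will therefore bring PEG to 15% at pooling, using 2.5 µl of 55% stock per 10 µl, without denaturing again, and allow 24 hours at 68 °C. I will give a date for primers once I have product and a spiked marker shows enrichment.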